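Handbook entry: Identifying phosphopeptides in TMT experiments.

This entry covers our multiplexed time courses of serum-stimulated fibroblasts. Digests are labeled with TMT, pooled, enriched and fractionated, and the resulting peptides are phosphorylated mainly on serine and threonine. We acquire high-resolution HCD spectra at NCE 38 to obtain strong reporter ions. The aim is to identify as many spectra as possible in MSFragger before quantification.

1. Remove variable phosphorylation. This energy strips most phosphates, so intact-phosphate candidates add little evidence.
2. Use labile mode with S/T/Y offsets of 0, 79.96633, 159.93266 and 239.89899, because summed masses also identify multiply phosphorylated peptides.
3. Enable delta mass localization with fragment remainder −18.01056 to capture phosphoric acid loss.
4. Filter to 1% FDR, then localize with PTMProphet in lability mode, because offsets cannot place multiple sites.

Expect nearly a third more matches than with variable modifications alone, though unique peptides rise less. Keeping variable phosphate alongside the offsets costs a few percent.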